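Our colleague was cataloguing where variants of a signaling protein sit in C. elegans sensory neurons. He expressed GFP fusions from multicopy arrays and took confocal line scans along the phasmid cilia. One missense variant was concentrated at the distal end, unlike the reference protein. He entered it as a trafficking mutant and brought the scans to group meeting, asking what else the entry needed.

Most people would first make more transgenic lines, or try a second allele. Both would show reproducibility, but both would keep the GFP. Arrays often overproduce proteins, and if a variant becomes a little more concentrated in a narrow cilium, weak attraction between GFP molecules might build that into a conspicuous spot. The reference fusion could escape even at equal overall expression.

We advised him to check which GFP he had and spend his next injections on reference and variant fused to wrmScarlet, an unrelated monomer. Promoter, linker and insertion point should stay fixed, and the new reference should rescue the null. In lines of similar expression, he should take background-subtracted mean intensities and divide the distal value by the shaft value. The entry stands only if the variant differs from the reference under each label by more than lines differ among themselves.

Conflicting labels would suggest an artifact, best resolved by antibody staining of the untagged variant at native levels. Such artifacts are thinly documented, so his spot may be real. Meanwhile, the entry should describe only that fusion.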